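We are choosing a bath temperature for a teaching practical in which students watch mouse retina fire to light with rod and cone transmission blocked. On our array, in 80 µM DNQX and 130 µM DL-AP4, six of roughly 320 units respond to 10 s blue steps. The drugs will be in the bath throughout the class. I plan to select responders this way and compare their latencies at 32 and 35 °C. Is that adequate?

Yes. Selection under blockade causes trouble when the responders are meant to represent all ipRGCs, because cells with weak melanopsin currents may stay silent without synaptic drive. A census would need a drug-free comparison of cone-matched spectra as well. Your class keeps the drugs in throughout, so the cells that fire unaided are exactly the ones you need.

Go ahead as planned. Dark-adapt the tissue and confirm that the blockers abolish responses to 500 ms flashes. Give ten bright 10 s steps of 460 nm light, 90 s apart. Keep units whose peak rate, in a 10 s window moved from onset to 15 s past offset, exceeds the preceding 10 s baseline at p < 0.0025. Measure those same units at both temperatures, reversing the order between retinas to balance rundown.

Tell the students that these are probably mostly M1 cells. Reports of what blockade detects vary among labs, so rehearse on a few retinas to check that you reliably get enough responders.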